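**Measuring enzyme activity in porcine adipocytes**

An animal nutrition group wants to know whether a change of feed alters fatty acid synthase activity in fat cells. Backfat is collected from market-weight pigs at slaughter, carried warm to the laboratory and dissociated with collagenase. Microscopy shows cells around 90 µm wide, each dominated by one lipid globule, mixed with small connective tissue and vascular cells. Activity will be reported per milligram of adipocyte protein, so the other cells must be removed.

Most workers would begin by letting the fat cells rise and collecting the top layer, and for this material they would be correct.

That habit can fail when adipocytes have been generated from stromal cells in vitro. Some such cultures yield floating cells, but others, notably OP9 after six days of induction, can deposit even their largest adipocytes at the bottom of the tube. Skimming then misses the very cells being sought.

Backfat supplies mature adipocytes directly from tissue. A globule needs to span only about three quarters of a cell's diameter to make it buoyant, and in these cells it spans nearly all of it. Sorting by size would add needless handling.

Filter the digest through coarse mesh and leave it at 37 °C until a distinct layer forms. Take off any free oil and move the cells to a fresh tube with a wide-mouthed pipette. Resuspend and refloat them several times, finishing with albumin-free washes so that added protein does not inflate the denominator. Homogenize the washed cells, clear the extract of fat, and assay activity and protein.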